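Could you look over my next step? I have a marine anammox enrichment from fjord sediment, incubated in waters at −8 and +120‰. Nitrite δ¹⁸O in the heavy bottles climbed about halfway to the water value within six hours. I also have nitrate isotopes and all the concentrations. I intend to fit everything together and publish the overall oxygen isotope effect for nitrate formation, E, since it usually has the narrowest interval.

Real isotope effects do not depend on the water's δ¹⁸O, so estimates from different waters should agree. Your nitrite exchanges oxygen quickly, and imperfectly modelled exchange can make them diverge. Even E, which equals ⅔εoxidation + ⅓εwater, is vulnerable despite its narrow interval. Fitting both extremes together would bury the disagreement.

Repeat with −8, +25, +55 and +120‰ waters, three bottles each, dividing every biomass batch among them. Fit bottles individually, then plot E and the other parameters against the label. Combine them only if nothing trends, and publish any unresolved drift as model uncertainty.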